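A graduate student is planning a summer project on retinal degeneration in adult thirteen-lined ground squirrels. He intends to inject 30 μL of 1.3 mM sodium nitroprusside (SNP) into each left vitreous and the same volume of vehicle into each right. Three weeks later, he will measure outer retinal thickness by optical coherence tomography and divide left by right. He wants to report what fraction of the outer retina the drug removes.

Question 1. What would a quick left-to-right ratio get wrong?

It could understate the damage or miss it entirely, because SNP at this dose can also injure the vehicle-injected eye. With equal starting thicknesses and fractional losses t on the left and c on the right, apparent thinning is 1 − (1 − t)/(1 − c). Suppose the left loses 36% and the right loses 20%. He would report only 20%. If both lost 36%, he would report nothing. Subtracting the right eye's change from the left eye's change also discards real injury.

Question 2. How should he run the project?

Above all, he needs squirrels that never receive SNP. He should randomly allocate some to vehicle in both eyes, balance the groups for age and season, and allow for nonresponders among the rest.

He should image every eye before injection and again on days 1, 3, 7, 14, and 21, judging thinning from day 14, once early distortion has settled. Because lesions are patchy, he should take volume scans, measure several registered positions, and record lesion extent and the condition of the outer bands.

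Each eye's loss is 1 − follow-up thickness/preinjection thickness. The drug effect is the average loss in SNP eyes minus the average in control squirrels, with each animal supplying one value. He should then compare the treated animals' right eyes with the controls in the same manner. Grading should be masked, and he should count affected eyes, since a mean can hide a few lesions.

Question 3. What could he say if he had already followed his original plan?

He should examine the right eyes for lesions and compare them with any earlier scans or matched unexposed squirrels. Lacking those, he can report only the difference between sides, noting that it may understate the effect. He cannot apply a standard adjustment, because the supporting evidence is small, lacks histology, and gives no dependable average bias.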